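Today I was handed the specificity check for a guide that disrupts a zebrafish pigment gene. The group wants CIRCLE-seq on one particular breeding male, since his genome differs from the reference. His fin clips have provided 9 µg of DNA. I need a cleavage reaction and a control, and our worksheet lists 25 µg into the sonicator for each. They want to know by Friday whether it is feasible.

A quick reply of "impossible, we need 50 µg" would mistake the recovery from sonicated DNA for a property of the whole assay. What I actually need is 500 ng of circles. From 9 µg, that means recovering about 5.6%, well above the worksheet's 1% but possibly within reach if I fragment enzymatically.

Why might that help? Each molecule needs two adapters, so poorly ligating ends would cost me twice. I cannot say that this is the cause, and the slim evidence for better yield may not carry over to fish.

I will therefore practise on spare fin DNA, extracted identically and kept free of EDTA so the enzymes work. A time course will give me the digestion for 300 bp. Then I will take 4 µg through adapter ligation, circularization and the final DNase treatment, and divide the mass remaining by the mass I started with.

If that clears 5.6%, I can proceed with his sample. Otherwise, 500 ng divided by my recovery tells me how much DNA to accumulate.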